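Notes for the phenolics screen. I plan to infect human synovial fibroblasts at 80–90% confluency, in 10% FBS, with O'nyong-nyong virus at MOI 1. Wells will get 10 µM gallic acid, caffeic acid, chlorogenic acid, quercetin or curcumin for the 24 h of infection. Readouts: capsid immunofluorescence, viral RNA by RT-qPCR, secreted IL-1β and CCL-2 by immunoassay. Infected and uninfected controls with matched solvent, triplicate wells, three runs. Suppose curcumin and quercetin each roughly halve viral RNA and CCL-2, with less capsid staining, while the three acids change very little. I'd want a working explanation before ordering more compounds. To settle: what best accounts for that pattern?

If I imagine the follow-up failing despite clean controls, my first suspect is cell injury, since solvent controls can't reveal compound toxicity and fewer healthy cells would lower all three readouts. But that would take something like half the cells being lost or impaired. For nearly confluent, slowly dividing fibroblasts given 10 µM for 24 hours, with serum binding much of both compounds, I think that is unlikely. Nuclear counts in the capsid images and housekeeping RNA would readily check it.

Could optical interference fool me? Both compounds are coloured and can fluoresce, but washing removes most of them, and that wouldn't explain agreement with RT-qPCR on purified RNA.

I could more easily go wrong by treating the acids as intrinsically inactive. All three are almost entirely anionic at culture pH and cross membranes poorly, whereas curcumin and quercetin are much more lipophilic and readily enter cells. Equal concentrations in the medium therefore give very unequal exposure inside.

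My working explanation is a real, modest reduction in infection by the two compounds that reach membranes and the cell interior, probably through effects on entry or host processes supporting replication. Generic antioxidant capacity fits poorly, since the acids are good radical scavengers too. CCL-2 falls in proportion to viral RNA, so less viral stimulus is enough to explain it, although direct NF-κB inhibition may contribute. I'd order cell-permeable analogues next, including neutral caffeate and gallate esters to compare with their parent acids, and run dose responses with viability alongside.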